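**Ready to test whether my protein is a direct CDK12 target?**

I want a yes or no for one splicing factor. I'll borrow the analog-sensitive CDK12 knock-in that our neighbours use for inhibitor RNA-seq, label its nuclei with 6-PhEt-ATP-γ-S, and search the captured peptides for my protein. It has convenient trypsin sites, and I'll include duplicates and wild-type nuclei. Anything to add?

**Accepted answer**

You want a blank to count as an answer, using cells whose credentials concern only inhibition. Those credentials don't establish sensitivity. An enzyme can be fully blockable yet transfer very little tag, perhaps because there is little of it, or because its targets already carry the natural modification.

Your neighbours' RNA-seq needs only that CDK12 stop working. You need it to thiophosphorylate a detectable amount of one protein, and at endogenous levels it can fail to do so even for polymerase II, its established substrate. You risk dropping a true target.

Unless the line is already known to label strongly and recover known substrates, add more kinase. Express tagged CDK12-AS in the knock-in, blot to confirm the increase, and pull it down to verify cyclin K association. Check that specific labeling rises and that noncanonical polymerase II C-terminal repeats appear in the data. Even then, absence won't mean "no". A hit will need confirming with purified kinase, since overexpression can label unnatural targets, but do the search in the supplemented, cyclin-checked cells.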